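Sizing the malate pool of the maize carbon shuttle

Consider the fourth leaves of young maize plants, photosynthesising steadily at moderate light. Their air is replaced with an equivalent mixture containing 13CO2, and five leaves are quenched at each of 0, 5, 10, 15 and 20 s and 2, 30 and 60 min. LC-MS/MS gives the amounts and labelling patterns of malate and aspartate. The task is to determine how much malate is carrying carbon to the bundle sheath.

Leaf malate probably comprises a shuttle pool that labels in seconds, other pools that label in minutes, and nearly inert stores. The final labelled percentage combines the first two. It therefore sets a ceiling on the shuttle pool and can be more than double the estimate from early samples.

To obtain that estimate, use aspartate as a clock. It is made from the same oxaloacetate, and little of it is inactive. After verifying that its unlabelled percentage, m0, decays in one phase towards zero, fit the individual leaves harvested at 0–20 s to

malate m0 (%) = a + b × aspartate m0 (%).

Exclude later leaves, in which slower pools have had time to label. The active percentage is 100 − a, quoted with its confidence interval. An intercept of 87, for example, would mean that 13% of total malate is active.

The calculation assumes similar turnover of aspartate and active malate, and has not been independently confirmed. Maize does not behave alike in all laboratories, and the overstatement may be small, particularly in dim light. Always work out both values from your own time course.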